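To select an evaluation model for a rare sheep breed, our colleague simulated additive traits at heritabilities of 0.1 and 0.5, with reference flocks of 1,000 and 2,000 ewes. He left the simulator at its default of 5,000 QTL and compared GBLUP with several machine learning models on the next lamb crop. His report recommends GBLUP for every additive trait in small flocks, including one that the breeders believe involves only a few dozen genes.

The recommendation outruns the design, because he fixed the factor that largely determines the winner. GBLUP suits 5,000 QTL, but it gains almost nothing when QTL become few. A random forest does gain, by targeting markers beside large loci. Near 50 QTL it can edge ahead on a wholly additive trait, particularly at his flock sizes and lower heritability. He should add nested sets of 50 and 100 QTL, tune separately, and report paired accuracy differences with standard errors over about 20 replicates. That also checks the threshold, which has only one simulation design behind it.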